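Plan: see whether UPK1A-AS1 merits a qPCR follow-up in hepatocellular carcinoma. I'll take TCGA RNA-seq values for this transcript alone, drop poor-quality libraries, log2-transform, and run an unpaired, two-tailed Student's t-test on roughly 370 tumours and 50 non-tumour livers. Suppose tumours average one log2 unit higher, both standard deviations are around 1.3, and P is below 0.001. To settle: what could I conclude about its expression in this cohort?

I first wonder whether comparing 370 samples with 50 could manufacture significance. Unequal numbers mislead Student's test when the variances differ, particularly if the smaller group is more variable, but here both standard deviations are 1.3. The tumour mean has a standard error of roughly 0.07 and the liver mean roughly 0.18, giving about 0.20 for the difference. One log2 unit is therefore about five standard errors, and Welch's test would give essentially the same result. The error would need to be about 50% larger just to lift P above 0.001.

Next I consider whether this antisense transcript runs into the detection floor. Many zeros would make the fold change depend on the pseudocount, so I would glance at the raw counts. However, a group pinned at zero would usually show a compressed spread, and the similar deviations argue against that dominating.

Most of the non-tumour livers also come from patients who contributed tumours. Ignoring a positive correlation within those pairs makes the test slightly conservative, so it cannot explain the difference.

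I would conclude that UPK1A-AS1 expression is higher on average in tumours than in adjacent non-tumour liver in this cohort, by about twofold on the geometric mean, with a rough 95% interval of 1.5 to 2.6-fold. The distributions overlap considerably, and the result does not establish a role in the disease, but it does merit the qPCR follow-up.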